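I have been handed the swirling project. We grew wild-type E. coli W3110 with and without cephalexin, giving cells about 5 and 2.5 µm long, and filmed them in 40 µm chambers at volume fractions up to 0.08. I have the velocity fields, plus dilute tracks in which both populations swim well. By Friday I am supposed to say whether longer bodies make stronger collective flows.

These fields come from software that follows moving image texture, so cells carried by one eddy and cells stuck together can both register as coherent motion. That matters because cephalexin elongation can strongly increase clumping through Antigen 43. We may have changed stickiness along with length. The dilute tracks cannot tell me, since those cells rarely meet, and subtracting a dilute baseline leaves any crowding artifact in place.

So I will first inspect both cultures at 0.08 after our longest filming time. If they stay dispersed, I can keep the data. If Antigen 43 is clumping them, I need new movies of both lengths in Δflu. Before trusting those, I must show that the untreated mutant matches its parent in collective motion and chemotaxis, and that elongated mutants swim normally and stay apart.

Then I can compare flows at matched volume fraction. I would have guessed that longer cells swirl more, but without adhesion they may swirl less, or equally in very shallow chambers. The evidence for that is narrow, so our own density series must decide.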